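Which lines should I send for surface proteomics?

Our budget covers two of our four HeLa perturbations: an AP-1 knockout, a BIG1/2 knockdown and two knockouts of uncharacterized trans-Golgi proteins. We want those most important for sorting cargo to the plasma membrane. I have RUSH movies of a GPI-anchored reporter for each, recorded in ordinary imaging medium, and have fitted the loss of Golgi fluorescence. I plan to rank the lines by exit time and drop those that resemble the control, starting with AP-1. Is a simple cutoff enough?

Best answer: Hold the shortlist, because that ranking could discard your best candidate. Without AP-1 or BIG1/2, cargo can still escape in apparently unsorted tubules that depend on microtubules. The Golgi empties, so your fits understate the defect or miss it altogether. Rebuild the ranking as follows.

1. Image every line and its control with and without 10 µM nocodazole, applied four hours before release and kept on. Verify that the stacks scatter and that controls still export.
2. Record for two hours, using a Golgi marker to mask every stack. Score arrival separately, since late arrival can resemble slow departure.
3. Fit F(t) = A·exp(−t/τ) + C from the peak. Give the fraction retained for traces that never fall.
4. Calculate τ(perturbed)/τ(control) in each medium across independent experiments. A ratio that rises in nocodazole points to a bypass. For AP-1, expect it to go from about one to nearly two.
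5. With microtubules intact, look for extra tubules and co-release VSVG, which normally travels apart from your reporter. Shared tubules suggest missorting.
6. Locate retained cargo at high resolution with Rab11, because attached recycling endosomes can lie inside your mask.
7. Cross-check the BIG1/2 knockdown, which will probably only delay exit, by acute inhibition. Use GBF1-M832L cells to prevent Golgi collapse, and add 10 µM brefeldin A at release with cycloheximide present. Expect a block in nocodazole. Wash out brefeldin A after 60 minutes in one arm and fit recovery from the subsequent peak.

Choose your two lines using both the nocodazole defect and the carrier images. Nocodazole is nonphysiological, so the ratio does not give a protein's share of normal traffic. Evidence for cargo mixing rests on few cells, and your uncharacterized proteins may behave differently, so let their own paired measurements decide.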